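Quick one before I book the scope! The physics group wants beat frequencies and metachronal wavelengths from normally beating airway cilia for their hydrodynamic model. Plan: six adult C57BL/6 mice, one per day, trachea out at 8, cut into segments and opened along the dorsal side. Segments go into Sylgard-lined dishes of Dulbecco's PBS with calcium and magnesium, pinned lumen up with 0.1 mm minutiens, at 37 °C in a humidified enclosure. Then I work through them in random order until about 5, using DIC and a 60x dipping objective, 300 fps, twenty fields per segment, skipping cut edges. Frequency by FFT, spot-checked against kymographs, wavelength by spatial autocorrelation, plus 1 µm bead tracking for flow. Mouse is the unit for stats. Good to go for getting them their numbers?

I'll start with whether the imaging can capture the motion. Mouse airway cilia beat at roughly 10 to 25 Hz when warm, so 300 fps gives ample sampling, and kymographs should catch an FFT locking onto a harmonic. Ciliated cells are patchy in mouse trachea, which may limit wavelengths to local estimates, but that is a property of the tissue. Pinning and cutting cause local damage, which skipping the edges largely handles, while the humidified enclosure limits cooling and evaporation.

What gives me pause is the time spent in that buffer. Dulbecco's PBS with calcium and magnesium normally contains no glucose or other fuel, and your last segments will have sat in it for about nine hours at 37 °C. Dynein consumes ATP continuously, and a thin, warm epithelium has limited reserves. Brief recordings in PBS would probably be fine, but over a working day I would expect a real risk of slower beating, stalled cells and deteriorating coordination. Frequency, wavelength and bead flow could all shift while the cilia still look convincingly active.

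Does the random order rescue this? It stops time being confounded with position along the trachea, but the physicists need absolute values, and randomising simply mixes fresh and depleted tissue into the same average. Because every mouse follows the same schedule, all six could agree closely and still be biased. The FFT and kymographs would also agree, since both would faithfully measure the slowed beat.

I would book the scope with two changes. Hold and image the segments in a nutrient medium that keeps its pH in room air, such as HEPES-buffered, phenol-red-free DMEM/F-12 formulated with low bicarbonate. Then record a few reference fields soon after mounting and revisit them through the day, using only the period in which frequency and coordination remain stable. I am fairly confident that all-day PBS risks underestimating normal beat frequency, although I cannot say how soon the decline would begin or how large it would be.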